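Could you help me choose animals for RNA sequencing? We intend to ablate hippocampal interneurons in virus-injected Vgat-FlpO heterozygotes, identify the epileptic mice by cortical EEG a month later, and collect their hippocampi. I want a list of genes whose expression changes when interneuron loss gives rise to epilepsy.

First establish when each donor's seizures began. Where a colony is affected, around half of operated carriers seize with their interneurons intact, so your list could describe an epilepsy that predates ablation.

Use an inducible ablation. Two weeks after surgery, record video-EEG for a full week, then induce and continue until four weeks after treatment. Record and sequence unablated carrier littermates given identical surgery too. Alternative designs haven't been tested against this one.

Label samples as new epilepsy only if every baseline was quiet and lasting seizures followed ablation alone. Analyze earlier seizers separately, as aggravated epilepsy at most.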